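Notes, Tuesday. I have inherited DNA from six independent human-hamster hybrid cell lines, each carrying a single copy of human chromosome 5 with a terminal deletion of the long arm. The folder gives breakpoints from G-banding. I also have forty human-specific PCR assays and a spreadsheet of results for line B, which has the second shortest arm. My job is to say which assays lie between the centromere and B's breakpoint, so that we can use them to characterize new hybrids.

I could just copy out B's positives, but that assumes B contains one unbroken stretch of the arm and nothing else. Banding cannot promise that. A small distal piece could have been reattached, and I would then assign its markers far too close to the centromere. Extracting B again would give the same answer, and one assay near the tip could easily fall outside the piece.

What can I test? A truly proximal marker has to be present in every line with a longer arm than B. That will be my requirement.

First I will confirm the arm assignments. I need human DNA, hamster DNA, and hybrids with the intact chromosome and with each arm separately, if available.

Then I will run B alongside at least two less deleted lines, including the one broken nearest beyond it. With only six lines, I may as well run them all. The line shorter than B would be no use as the sole check, since a fragment marker missing there would seem to sit between the two breaks.

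If B and all the longer lines are positive, I will write proximal. If B is negative and the series agrees, I will write distal. If B is positive while longer lines are negative, I will suspect a fragment and take the position from the other lines. A single odd assay gets repeated. A block of assays with the same oddity points to a rearrangement and gets its own bin.

I should not take the folder's order on trust either. I will sort the lines to give the fewest departures from nested marker sets, and record what each actually contains.

Last, I will check the placements against the human assembly before anyone uses them. I do not know whether any of these hybrids is rearranged, and a fragment containing none of my forty markers would still escape me.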